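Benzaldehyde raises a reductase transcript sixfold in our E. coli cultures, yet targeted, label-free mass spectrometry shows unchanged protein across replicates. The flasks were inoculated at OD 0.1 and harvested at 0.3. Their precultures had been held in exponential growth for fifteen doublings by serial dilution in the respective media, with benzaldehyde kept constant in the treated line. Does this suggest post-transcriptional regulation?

Harvested protein is the sum of what cells inherited and what they made. With a recent stationary inoculum, the inherited part can hide induction, because the control overnight may have expressed the treatment's targets itself.

Here, fifteen exponential doublings reduce that contribution to 1/2^15, which is negligible. Both inocula already reflect steady growth, so unchanged translation and stability predict a ratio of [(1/3)6 + (2/3)6]/1 = 6. You observe one, so the usual reading of post-transcriptional regulation holds. Go on to distinguish reduced translation from faster degradation.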